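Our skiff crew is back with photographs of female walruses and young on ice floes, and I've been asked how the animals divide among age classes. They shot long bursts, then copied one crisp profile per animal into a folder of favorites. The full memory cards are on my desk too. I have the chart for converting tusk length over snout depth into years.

What catches my eye is that the favorites were picked for crispness. A tusk can be perfectly sharp while leaning toward the lens, and without adjacent exposures I'd hardly notice. Take a cow whose real ratio is 1.12. If tilt trims that by a tenth, I get 1.01, under the 1.05 boundary, and she drops from 6–9 years to 4–5.

So I'm going back to the cards. For every animal, I'll flip through the whole burst, find where the tusk runs most squarely across my sightline, and measure there. Perhaps a third could change class on the detailed chart, though only around one in twenty should move among 0–2, 3–5 and 6+. Those are weakly supported guides, so I won't correct by them. I'll measure some favorites as well and record how often, and which way, each class shifts.

Where a burst shows only one pose, I effectively have a single photograph. I'll report those walruses in the three coarse groups and warn that some apparent juveniles are probably adults.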